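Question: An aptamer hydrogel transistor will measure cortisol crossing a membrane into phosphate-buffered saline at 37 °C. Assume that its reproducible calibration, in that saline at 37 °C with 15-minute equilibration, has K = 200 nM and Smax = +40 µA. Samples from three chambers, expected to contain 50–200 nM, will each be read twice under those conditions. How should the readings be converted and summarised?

Model answer: The signal is indirect, and indirect signals can miss real activity, as when a Cas13d enzyme disturbs many genes but spares the ribosomal RNA used to judge it. This one probably depends on the aptamer changing shape, and a shift in temperature can suppress or reverse it despite continued binding. That misleads only if the sensor is silent in use or was calibrated under other conditions. Here it responds clearly at the very temperature, and in the medium, of the measurements, so ordinary analysis applies.

Convert each output change S, in µA, by c = 200·S/(40 − S) nM. Average the two concentrations for each chamber, and report the mean and standard deviation across chambers, with n = 3.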